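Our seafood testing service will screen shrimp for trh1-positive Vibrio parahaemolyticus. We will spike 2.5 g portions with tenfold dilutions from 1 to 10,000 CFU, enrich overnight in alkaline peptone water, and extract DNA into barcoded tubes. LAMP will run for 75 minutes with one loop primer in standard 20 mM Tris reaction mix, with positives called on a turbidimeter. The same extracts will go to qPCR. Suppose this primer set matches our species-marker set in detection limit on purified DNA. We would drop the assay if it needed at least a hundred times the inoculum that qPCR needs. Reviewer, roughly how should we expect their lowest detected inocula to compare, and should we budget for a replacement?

Your two results will come from the same shrimp portion, the same enrichment and the same extract, so they part company only at amplification. What each method sees is the DNA present after overnight growth. A few viable V. parahaemolyticus cells in alkaline peptone water should reach millions per millilitre or more, which largely erases the differences among starting inocula. Even if LAMP needs ten or a hundred times more copies per reaction than qPCR, both should have ample template.

Having only one loop primer slows amplification, and turbidity requires substantial product before it registers. However, 75 minutes is generous at these template levels. Matching the species-marker set on purified DNA does not prove equality with qPCR, but it does argue against an intrinsically poor primer set.

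Could the extracts handicap LAMP in a way purified DNA would miss? Alkaline carryover would matter in a weakly buffered reaction read by a pH dye. You are extracting the DNA, buffering with 20 mM Tris and measuring magnesium pyrophosphate, so that mechanism has little force. Shrimp inhibitors are also reduced by extraction, and LAMP generally tolerates them at least as well as PCR. Sequence variation in trh affects coverage across strains, but will not open a gap with a spiking strain that the primers recognise.

Some faults would affect both methods together. A nominal 1 CFU spike contains no cell about a third of the time, and competing flora may suppress a tiny inoculum, but either will usually move both endpoints. Naturally occurring trh1-positive organisms would flatter both, which your ordinary unspiked portion would reveal. None of these makes a hundredfold separation likely.

Expect LAMP and qPCR to detect the same lowest inoculum, probably 1 to 10 CFU per portion, with at most one tenfold step between them. I am fairly confident you will stay clear of your rejection threshold. Run the comparison as planned, and do not budget for a replacement.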